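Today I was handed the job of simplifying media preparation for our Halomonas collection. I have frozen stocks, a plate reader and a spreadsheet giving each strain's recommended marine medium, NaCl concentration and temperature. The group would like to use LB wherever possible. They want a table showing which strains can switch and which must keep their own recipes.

My first thought is to copy the NaCl column into the LB recipes. But those numbers belong to the marine media, and the same organism often needs more salt in LB. I would end up labelling usable strains as needing seawater minerals.

So my default will be 8% NaCl, even for the low-salt entries. That means 80 g total NaCl, 10 g tryptone and 5 g yeast extract per litre. Some strains prefer less, so I'll run 2% alongside it.

I'll preculture in each test medium at 28 or 37 °C, whichever is closer to the listed temperature, and use the original medium to check viability. Nothing gets marked negative until day 14. Growers will go into replicate curves from OD600 0.05, with matching blanks, and I'll choose by both growth rate and maximum density. A second passage will confirm each assignment.

My table must give medium and NaCl together. Anything failing at 8%, 2% and its listed level keeps its old recipe. I won't write "needs magnesium" unless adding magnesium restores growth.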